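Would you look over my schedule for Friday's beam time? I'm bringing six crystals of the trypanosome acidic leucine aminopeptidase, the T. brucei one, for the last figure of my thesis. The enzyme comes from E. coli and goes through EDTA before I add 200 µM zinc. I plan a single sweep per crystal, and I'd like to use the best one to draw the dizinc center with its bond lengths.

A figure drawn straight from that sweep could label the wrong element. This enzyme can contain another metal, most likely manganese, even after EDTA and zinc. Start Friday with X-ray fluorescence of crystal and blank solution, excited at 0.98 Å. With only zinc above the blank, strong anomalous peaks and suitable geometry, keep your labels. If zinc is absent or has company, collect at 0.98 and 1.305 Å from one crystal and compare anomalous maps. Across that edge, zinc falls roughly fivefold and manganese strengthens by roughly half. Label each ion from the maps and spectrum together.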